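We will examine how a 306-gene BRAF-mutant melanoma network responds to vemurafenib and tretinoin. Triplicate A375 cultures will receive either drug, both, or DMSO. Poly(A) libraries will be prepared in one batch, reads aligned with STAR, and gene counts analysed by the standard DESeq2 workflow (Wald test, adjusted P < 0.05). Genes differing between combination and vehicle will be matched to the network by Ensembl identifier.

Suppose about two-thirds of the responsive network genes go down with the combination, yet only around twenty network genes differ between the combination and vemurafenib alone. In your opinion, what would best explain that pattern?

A375 cells depend heavily on BRAF V600E signalling, so vemurafenib should switch off ERK targets such as DUSP6, SPRY4 and FOSL1, followed by many cell-cycle genes. A network built around BRAF-mutant melanoma is likely to be rich in just these genes.

Could the downward bias simply reflect fewer reads or less RNA from treated cultures? DESeq2's size factors correct for depth and absorb a uniform fall in expression, so neither would make this network look selectively suppressed. Normalisation would mislead only if much of the transcriptome shifted lopsidedly, and any offset is likely to be small beside the severalfold changes in ERK targets.

The short list against vemurafenib could also understate tretinoin's contribution, since triplicates miss modest changes and strongly repressed genes have little room to fall further. However, replicate cell-line cultures usually reveal large changes in well-expressed genes, so a broad, strong additional effect is unlikely to be hidden.

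The best explanation is that vemurafenib drives most of the combination's effect on this network, suppressing MAPK output and proliferation, while tretinoin adds a small increment. You should see similar fold changes for vemurafenib and the combination when each is plotted against DMSO, with a weaker network response to tretinoin alone. The twenty or so genes are your candidates for retinoid-dependent effects, although showing that they depart from additivity would require an interaction term.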